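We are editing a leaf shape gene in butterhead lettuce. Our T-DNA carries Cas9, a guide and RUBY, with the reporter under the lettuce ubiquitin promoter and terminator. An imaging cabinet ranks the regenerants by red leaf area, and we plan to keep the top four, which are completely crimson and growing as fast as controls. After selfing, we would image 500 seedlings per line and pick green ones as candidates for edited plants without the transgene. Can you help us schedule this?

In lettuce with this cassette, uniform deep red color predicts poor seed set, however well the plant grows. Expect roughly 0–50 selfed seeds where you would normally get a thousand or more. The pollen can look yellow yet fail to sire seed, which suggests male sterility. Your cabinet is therefore selecting the plants least likely to supply 500 seedlings.

1. Keep at least twice as many edited lines as you need. Include patchy plants, which usually set seed.

2. Sow wild type in staggered batches now, so that pollen is available throughout flowering.

3. Starting with the first open heads, wipe that pollen onto the crimson plants' stigmas. Tag these heads and collect them about two weeks later. Leave others to self. Crossing introduces an unedited allele, so allow another generation to obtain homozygous edits.

4. Count filled seeds before booking the cabinet. Plan for tens per line, including crosses.

5. Check segregation within each line. For k unlinked insertions, the pigmented fraction is 1 − (1/2)^k in crosses and 1 − (1/4)^k in selfs. Around 40–50 cross progeny will separate one locus from two. Score pink seedlings as carriers, and list patchy ones separately as probable silencing.

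6. Genotype your green candidates for both the edit and the T-DNA, since a silenced carrier can be green.

7. If you also retain a red stock, expect to maintain hemizygotes, and accept a homozygote only after testing its progeny.

For future constructs, drive RUBY with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. You only need a marker, and these paler plants usually set seed. Avoid 35S, which often silences in lettuce.

The seed estimate comes from little material, and pigment cost is an unproven explanation. Check the first untagged heads to see how your own lines behave.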